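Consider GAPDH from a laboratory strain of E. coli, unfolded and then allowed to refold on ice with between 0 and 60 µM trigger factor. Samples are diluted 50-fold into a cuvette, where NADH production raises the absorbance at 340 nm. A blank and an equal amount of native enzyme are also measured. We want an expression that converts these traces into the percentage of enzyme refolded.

With ample substrate, the blank-corrected slope is s(t) = kE(t), where E counts subunits in active tetramers and k is a constant. Refolding also produces M, the nearly native subunits still awaiting assembly, many of them bound to chaperone. The yield is (E + M)/T, where T counts all subunits. An initial slope omits M.

With chaperone in excess at concentration C, the free fraction of monomers is about Kd/(Kd + C). Our top sample leaves C = 1.2 µM, so if Kd is 0.3 µM, only a fifth are free to assemble. Raising C thus prolongs the lag and worsens the undercount.

As M assembles, the slope approaches k(E + M). Native enzyme gives kT. Hence yield (%) = 100 × steepest corrected sample slope/steepest corrected native slope, with each fitted over its own sustained linear segment.

Reaching that segment can take over ten minutes, so try 30–60 minutes and continue while the slope rises. Substrate depletion or product buildup makes the answer a lower bound. The derivation assumes little new folding in the cuvette, so verify that activation is much faster than refolding from denaturant.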